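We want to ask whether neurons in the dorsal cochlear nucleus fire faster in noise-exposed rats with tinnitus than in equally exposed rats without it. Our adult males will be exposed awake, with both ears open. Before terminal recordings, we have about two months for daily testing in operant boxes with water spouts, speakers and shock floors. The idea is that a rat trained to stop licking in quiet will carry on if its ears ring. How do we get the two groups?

Most people would train with shock, turn it off after exposure, and select whoever exceeds baseline. But many rats' tinnitus-like licking survives seven weeks of daily mild, capped shock while shams stay suppressed. In spaced, shock-free sessions even shams exceed the cutoff, on limited evidence, and false positives would blur your firing comparison. Daily shock-free testing isn't established.

1. Train water-restricted rats on 200 sound trials across five bands, randomly mixed with 50 silent trials, all lasting 8 seconds. Reward every third lick during sound only.
2. Find the lowest 1-second shock that breaks each rat's spout contact, typically 0.25–0.75 mA. Spare the first 2 seconds of silence.
3. In final training, shock at most half of silent licks, up to ten per session. **Keep this schedule and current after exposure, and run trained shams identically on the same days.**
4. Score silent licks by preceding band. Discard lick-free runs beginning with a sound trial, because inactivity mimics suppression.
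5. Confirm an average of at most one lick per silent trial in every band over four baseline sessions. That is your cutoff.
6. Give two 2-hour exposures a week apart, at 8–16 kHz, first 105 and then 110 dB SPL.
7. Classify in weeks five to seven, looking for consistent excess in any band. Nearly all start positive, but expect about half by then.
8. Verify unchanged sound-trial licking and recovered hearing thresholds in both groups.
9. Check that negatives can still respond, using salicylate (350 mg/kg intraperitoneally) with a saline control. Only salicylate pushes them past the cutoff at three hours.

Negatives may have recovered or relearned, and salicylate doesn't exclude weaker, masked tinnitus. Perception in positives is also unconfirmed, so name the groups by their behavior.

Before recording, examine the shams. If they stayed within the cutoff, form your groups with it. If not, form them against the time-matched sham range.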